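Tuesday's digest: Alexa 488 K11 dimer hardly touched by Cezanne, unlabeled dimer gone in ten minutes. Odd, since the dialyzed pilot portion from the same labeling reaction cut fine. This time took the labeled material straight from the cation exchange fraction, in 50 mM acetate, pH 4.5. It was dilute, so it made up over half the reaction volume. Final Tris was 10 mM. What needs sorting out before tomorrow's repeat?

The reaction pH needs fixing first. More than 25 mM acetate at pH 4.5 will overwhelm 10 mM Tris, probably leaving the digest near pH 5, where Cezanne's catalytic cysteine is largely inactive. The dialyzed pilot cut well, so the label itself is unlikely to be the problem.

1. Today, mix fraction buffer and reaction buffer in Tuesday's proportions and check the pH.
2. Dialyze the labeled dimer overnight into 50 mM Tris pH 7.5 and 100 mM NaCl, using a 3.5 kDa membrane in the cold and dark. This also removes elution salt, which may be slowing the enzyme. A 3 kDa spin concentrator is better if the material needs concentrating too.
3. If there is no time for exchange, raise the final Tris to 100 mM using a pH 8 stock, and confirm that a mock mixture lands around pH 7.5 to 8.
4. Tomorrow, add 5 mM fresh DTT and run the labeled dimer beside unlabeled dimer and any remaining pilot. Include unlabeled dimer in Tuesday's acetate mixture, which should stall if the buffer was responsible.

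If the exchanged material still resists while the pilot cuts, compare their dye-to-protein ratios. Cation exchange can separate species by labeling, so this fraction could be heavily modified, and a more lightly labeled one would be the fallback.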